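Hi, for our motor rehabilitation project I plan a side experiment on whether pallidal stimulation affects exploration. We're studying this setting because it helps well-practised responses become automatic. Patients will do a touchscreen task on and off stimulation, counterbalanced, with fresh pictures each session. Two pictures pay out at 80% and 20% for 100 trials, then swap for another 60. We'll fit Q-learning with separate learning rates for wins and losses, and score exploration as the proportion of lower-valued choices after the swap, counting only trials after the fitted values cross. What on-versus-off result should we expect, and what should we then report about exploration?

The score counts choices of whichever picture the model currently values less. After the swap and the crossing, that will almost always be the picture that paid 80% for the first hundred trials. A patient sampling it out of curiosity adds to the score, but so does a patient who keeps choosing it from habit. With only two pictures, those are the same response.

This matters because the stimulation setting was chosen for making practised responses automatic. If that extends to picture choices, I expect more lower-valued choices on stimulation, even with no change in exploration. The direction is a prediction, since the motor effect may not transfer to this task.

Waiting for the fitted values to cross does not remove the problem. It allows for slow value updating, but a habit can persist after the values have reversed. Separate win and loss learning rates cannot properly represent repetition that is independent of reward. The fit would absorb it as slower learning or noisier choice, and could shift the crossing point so that different trials are scored in each condition. Counterbalancing and fresh pictures deal with order and carryover, but the habit is built anew within each session.

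A choice-history term would help, and long unbroken runs on the old favourite would suggest perseveration. Still, one reversal with sixty trials gives limited leverage, and intermittent lapses into habit would resemble exploratory visits. Nor would a null settle matters, since more habit could offset less exploration.

The risk of reporting stronger habit as greater exploration is therefore high. I would describe any increase from this design as more choices of the previously rewarded picture, and make no claim about exploration. To answer the intended question, I would change the task before testing patients, adding a third, periodically replaced picture so that sampling an uncertain option differs from returning to the practised one, and would include a choice-history term in the model.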